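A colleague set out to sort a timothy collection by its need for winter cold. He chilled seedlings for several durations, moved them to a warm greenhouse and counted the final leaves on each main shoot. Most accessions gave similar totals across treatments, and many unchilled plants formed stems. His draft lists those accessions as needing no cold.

The draft's conclusion does not follow. Cold can strongly promote timothy heading without reducing leaf number, and a jointed stem can carry a vegetative apex. These accessions remain unclassified.

He should compare chilled and unchilled plants under 16 h days for about 100 days, scoring when and how many head, and which tillers are truly generative. Heading only after chilling means cold-requiring, earlier or fuller heading means facultative, and equally prompt, complete heading means unresponsive. Each label needs its day length, because northern material can lose its requirement at 20 h.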